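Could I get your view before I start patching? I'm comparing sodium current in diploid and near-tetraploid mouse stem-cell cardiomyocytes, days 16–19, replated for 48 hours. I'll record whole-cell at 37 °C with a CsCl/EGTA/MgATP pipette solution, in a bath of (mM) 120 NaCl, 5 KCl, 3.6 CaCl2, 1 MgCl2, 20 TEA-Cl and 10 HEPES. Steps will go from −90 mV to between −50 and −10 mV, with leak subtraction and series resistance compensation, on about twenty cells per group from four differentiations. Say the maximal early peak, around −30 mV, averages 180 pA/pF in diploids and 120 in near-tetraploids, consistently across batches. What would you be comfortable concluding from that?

I picture a cell moving into warm, glucose-free saline, waiting, then being dialysed at −90 mV. Pipette ATP supports it after break-in, but its sodium channel inactivation drifts negative over minutes. Losing a third of the current would take roughly an extra 5–10 mV shift in one group. With short bath stays and matched recording times, I doubt handling would produce that consistently.

On depolarisation, its L-type calcium channels also open. At −30 mV, however, they activate slowly and only partly, contributing roughly a few pA/pF at the early peak, even in 3.6 mM calcium. That cannot explain a gap of 60.

A larger near-tetraploid cell is also harder to clamp. At roughly 5 nA and 1 MΩ of uncompensated resistance, it experiences a 5 mV error, but the diploid suffers much of that too. I would expect a far smaller bias than one third, provided activation is graded and both groups peak at similar voltages.

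I would be comfortable concluding that these near-tetraploid cells have about one-third lower peak sodium current density available from −90 mV. I would report capacitance alongside it, because larger cells could carry the same total current, and leave open whether channel density or gating explains the difference.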